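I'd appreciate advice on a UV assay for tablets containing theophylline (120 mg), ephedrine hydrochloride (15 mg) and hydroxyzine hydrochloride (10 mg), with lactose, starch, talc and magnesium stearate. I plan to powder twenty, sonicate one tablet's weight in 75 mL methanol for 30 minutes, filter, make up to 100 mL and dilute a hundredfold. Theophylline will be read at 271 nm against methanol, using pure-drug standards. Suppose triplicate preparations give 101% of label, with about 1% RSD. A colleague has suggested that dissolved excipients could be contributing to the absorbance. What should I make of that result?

Calibration against pure drug assumes that the analyte dissolves completely and that nothing else absorbs appreciably. Here, 120 mg in 75 mL is comfortably within theophylline's methanol solubility. The final solution contains 12 μg/mL, giving an absorbance of roughly 0.65, so a 1% bias requires about 0.006 from other material.

The excipients are poor candidates. Starch and talc are essentially insoluble and are filtered out. Some lactose and magnesium stearate may dissolve, but neither has a significant chromophore at 271 nm, and any fines passing the filter are diluted a hundredfold.

The other two drugs deserve consideration because they do dissolve and contain aromatic rings. However, ephedrine hydrochloride is present at only 1.5 μg/mL and hydroxyzine hydrochloride at 1 μg/mL, and both absorb weakly at this wavelength. Together they should add at most a few thousandths of an absorbance unit, roughly half a percent or less.

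The result can therefore be taken as it stands: about 121 mg of theophylline per tablet, consistent with the label. Excipient interference is very unlikely to matter. The 1% RSD alone would not exclude a constant bias, but the composition makes one implausible, and a placebo extract would document this if formal validation is required.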